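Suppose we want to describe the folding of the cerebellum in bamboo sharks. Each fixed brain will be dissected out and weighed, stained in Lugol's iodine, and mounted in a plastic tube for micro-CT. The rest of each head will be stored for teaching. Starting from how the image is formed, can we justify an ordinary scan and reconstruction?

1. At a single X-ray energy, transmitted intensity is I = I₀ exp(−∫μ dx), where I₀ is the incident intensity and μ is the attenuation coefficient along the ray. Reconstruction recovers μ from many such rays.
2. A laboratory beam contains many energies. Strong absorbers preferentially remove the lower ones, which breaks that simple relation and can produce streaks or shading.
3. This is plausibly why lenses, which concentrate iodine, can cause artefacts in stained whole heads, although only scattered observations in goldfish and bamboo sharks document the problem.
4. For whole heads, it follows that expendable lenses should come out before staining, with the eye cups left. Where eyes or specimens are precious, one first compares scans of a stained spare with and without lenses.
5. An object can have this effect only if it lies in the beam. Here the tube holds an isolated brain, while the lenses remain in storage with the head.

Neither lens removal nor a spare-head comparison could change these images. Stain until the cerebellum is sharply outlined and reasonably even inside, then scan and reconstruct as usual.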